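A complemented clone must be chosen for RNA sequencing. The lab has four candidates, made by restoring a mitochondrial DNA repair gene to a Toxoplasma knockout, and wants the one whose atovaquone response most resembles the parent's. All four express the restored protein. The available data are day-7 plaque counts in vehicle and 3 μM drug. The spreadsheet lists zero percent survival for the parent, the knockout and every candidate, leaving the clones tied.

A plaque count reflects growth speed as well as survival. These zeros could conceal living, slow parasites, so an unrescued clone may look just like the parent. Postpone the choice and repeat with a longer incubation. Shortening the exposure would rank recovery after washout instead.

Let about 500 tachyzoites per well invade for 4–5 hours, then replace the medium with drug or vehicle and leave it on. Fix separate vehicle plates on days 5–7 and one treated set on day 5. Look for healthy vacuoles in spare treated plates on days 5 and 7. Fix the main treated plates together near day 12. Because only one lineage supports that date, adjust it to when the spares become countable.

Stain, count plaques of all sizes, and calculate 100 × treated / vehicle for each line. If the knockout now separates from the parent, choose the clone reproducibly closest to the parent. Rescue may be incomplete because old mitochondrial DNA damage can remain. If they do not separate, choose by another phenotype.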